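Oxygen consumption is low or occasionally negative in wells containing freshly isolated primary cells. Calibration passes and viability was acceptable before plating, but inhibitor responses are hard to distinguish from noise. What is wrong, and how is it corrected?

The likeliest problem is too few respiring cells at the bottom of the well. Assuming this is a Seahorse assay, fresh primary cells often respire so little that subtracting the background leaves noise or a negative number. Passing calibration only shows that the sensors work.

Run a twofold density series, aiming for a basal OCR comfortably above 20 pmol/min in a 96-well plate. Try 100,000 to 400,000 per well for resting lymphocytes, or 10,000 to 80,000 for most larger adherent cells. Attach suspension cells to Cell-Tak or poly-D-lysine in medium without serum or BSA, spin at 200 g for one minute without the brake, and rest them for 25 minutes before gently topping up. Photograph the wells before and after the run, because cells that lift off look just like underseeding in the data.

Next, consider faulty background correction, which you can check now in the raw oxygen traces. Oxygen should fall faster in cell wells than in blanks during each measurement. If both are nearly flat, the signal is too small. If one blank falls or jumps, suspect stray cells or a bubble, exclude it and recalculate. Use at least four blanks with matching medium and injections, and equilibrate the plate at 37°C without CO₂ for 45 to 60 minutes in total.

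If plenty of cells remain attached and the blanks are clean, suspect isolation stress or missing fuel. Use XF medium at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, recheck viability at assay time, and compare fresh cells with ones rested for a few hours or overnight. A few wells of a dependable cell line will separate a sample problem from a drug or instrument problem.

Once basal OCR is measurable, use 1.5 µM oligomycin and 0.5 µM each of rotenone and antimycin, and titrate FCCP from 0.25 to 2 µM. If cells are scarce, pool preparations or use the more sensitive XF HS Mini.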